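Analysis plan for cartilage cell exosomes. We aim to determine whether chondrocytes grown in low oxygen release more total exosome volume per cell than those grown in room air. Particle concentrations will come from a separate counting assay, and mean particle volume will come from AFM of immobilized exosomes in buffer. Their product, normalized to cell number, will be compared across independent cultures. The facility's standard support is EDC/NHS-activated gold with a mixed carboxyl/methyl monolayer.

Support. We will use poly-L-lysine/glutaraldehyde mica. On activated 1:1 carboxyl/methyl gold, some exosomes are fewer and lower, and yield about half the volume-equivalent diameter, a poorer match to electron microscopy. Halving a diameter cuts volume roughly eightfold, and we cannot assume that such an error would cancel between conditions.

Preparation. Freshly cleaved mica will receive 100 µL of 0.01% (w/v) poly-L-lysine, 100 µL of 0.2% glutaraldehyde and 15 µL of exosomes, for 30 minutes apiece with PBS rinses at pH 7.2. All samples will be scanned in PBS with identical tapping settings within 24 hours.

Calculation. From height H and tip-corrected width at half height D, we will obtain diameter as (D²H)^(1/3) and volume as πD²H/6. Volumes will be averaged within each culture and multiplied by particles released per cell. Diameters will be checked against electron microscopy of a stock from each condition.

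Decision. We will judge the oxygen effect from the mica-derived totals and their confidence interval, treating each culture as one replicate.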